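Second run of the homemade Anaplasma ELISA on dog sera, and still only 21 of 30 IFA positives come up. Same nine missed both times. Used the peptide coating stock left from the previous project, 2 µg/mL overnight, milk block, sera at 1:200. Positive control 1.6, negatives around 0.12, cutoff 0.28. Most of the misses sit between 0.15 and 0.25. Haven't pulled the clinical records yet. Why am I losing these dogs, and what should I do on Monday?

My best bet is that the peptide doesn't match what those nine dogs recognize. IFA presents whole organisms and cross-reacts between A. phagocytophilum and A. platys, whereas one peptide may cover only one species or some strains. Next is weak sensitivity from old stock, poor coating or dilute serum, which fits the misses sitting slightly above your negatives. A strong positive control can hide that. Finally, some low IFA titers may be nonspecific.

On Monday, first check which species and protein the peptide came from, and pull the IFA titers, PCR results and onset dates. Misses confined to low titers suggest weak sensitivity or doubtful IFA calls, while high-titer misses point to the peptide. Acutely ill dogs may need a convalescent sample.

Then coat overnight at 2, 5 and 10 µg/mL on a high-binding plate, including fresh peptide if you have any. On Tuesday, run the nine, two detected positives and at least four negatives at 1:50 and 1:200. Look for better separation, since just lowering the cutoff would probably cost specificity.

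If they separate, adopt those conditions and reset the cutoff on 30 or more negatives. If they don't, test them with a commercial Anaplasma antibody assay. Positives there would justify trying biotinylated peptide on streptavidin, adding a second peptide, or moving to recombinant p44/Msp2. If you combine peptides, or the old stock is already a mixture, compare it with each peptide alone on the same sera, with separate cutoffs. Mixing helps some assays but loses weak positives in others, probably because fewer antibodies can bind with both arms.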